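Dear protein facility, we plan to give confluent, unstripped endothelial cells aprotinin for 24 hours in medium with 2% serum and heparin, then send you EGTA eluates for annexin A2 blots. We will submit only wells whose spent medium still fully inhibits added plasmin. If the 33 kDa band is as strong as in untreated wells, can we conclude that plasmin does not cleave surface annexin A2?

Most people would first ask whether the aprotinin lasted, but your test of the spent medium covers that.

Our concern is that you remove one contributor and inspect only the end product. If another can supply that product, a working component looks idle. Bacteria offer an example: they can keep fleeing acid after losing either of two receptors, and stop only when both are gone.

In your cultures, a chymotrypsin-like activity, probably from the serum, can make most of the 33 kDa band. Plasmin makes a fragment of nearly identical size, so you could acquit it wrongly. An unchanged band would show only that plasmin is unnecessary for clipping.

Please send four conditions: untreated, 0.66 µM α2-antiplasmin, 30 µM freshly added chymostatin, and both. Include a set stripped with EGTA before treatment, where plasmin's contribution shows more clearly. We will resolve 30–36 kDa and use a C-terminal antibody. In that set, expect fragments with either inhibitor alone, and almost entirely full-length protein with the pair.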